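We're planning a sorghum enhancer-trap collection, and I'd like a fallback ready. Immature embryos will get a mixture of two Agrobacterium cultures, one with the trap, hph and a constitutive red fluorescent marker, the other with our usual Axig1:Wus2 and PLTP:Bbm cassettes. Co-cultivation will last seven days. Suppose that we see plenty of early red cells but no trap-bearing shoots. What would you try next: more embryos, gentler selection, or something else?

Notice that your usual cassettes have been given a new assignment, which is to drive growth in cells that don't contain them. When a signal has to be passed along, the receiver gets only part of what the sender makes. Modest production can therefore work well locally and fail at a distance.

The red cells would tell you that the trap was getting in, and no more. To become morphogene-free shoots, those cells need WUS from others nearby, and the weak Axig1 promoter probably can't furnish enough. More embryos would repeat that shortage, while gentler selection would invite escapes. Either could cost you months and leave you thinking that the trap was faulty.

I would change the morphogene vector first, and preferably before you begin. Wus2 delivered by its own culture should be strongly expressed, so use PLTP:Wus2 together with PLTP:Bbm. The promoter hasn't been isolated as the cause, so hold everything else steady: nine parts trap culture to one part morphogene, a week's rest after co-cultivation, and maturation on 20 mg/L hygromycin. Include each culture alone as a control. If Wus2 supply is the limit, the new mixture should give shoots that are PCR-positive for the trap, including some without morphogenes.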